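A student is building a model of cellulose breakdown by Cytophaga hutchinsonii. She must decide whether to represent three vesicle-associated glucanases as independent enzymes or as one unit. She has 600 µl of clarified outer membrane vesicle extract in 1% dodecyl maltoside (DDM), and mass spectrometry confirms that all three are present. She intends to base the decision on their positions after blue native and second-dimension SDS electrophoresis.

Question 1. Why might loading the extract directly lead to the wrong model?

Subunits of one complex are recognised because their spots share a vertical line. Vesicle extracts can smear so badly that this pattern disappears, making associated enzymes seem independent. Excess lipid is the proposed cause. Because it is solubilised, further clarification or desalting is unlikely to help.

Question 2. How should she prepare the sample?

The key is to dilute and reconcentrate it before adding dye, keeping it cold throughout.

1. She saves 200 µl untreated.
2. She selects a 100 kDa regenerated cellulose ultrafilter, since lower cutoffs retain DDM micelles of about 70 kDa.
3. She adds 3.6 ml of native sample buffer containing 0.5% DDM to the remaining 400 µl.
4. She concentrates it to 400 µl at around 3,000 × g, pausing often to mix gently. The speed and dilution are starting values.
5. For comparison, she washes half again with buffer containing 0.1% DDM.
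6. She measures protein again and adds Coomassie G-250 right before loading, at a quarter of the detergent concentration. A 20 µl sample in nominally 0.5% DDM takes 0.5 µl of 5% stock.

Question 3. What must she check before using the result?

The evidence is qualitative, comes from one species and does not demonstrate lipid removal. She should run equal protein from all three preparations and accept the least washing, possibly none, that resolves compact, aligned spots. Glucanase in the filtrate signals loss, while new subcomplexes suggest dissociation. Masses read from soluble standards are only approximate.

If the pattern stays diffuse or the complex is scarce, she can scale up and layer 3 ml of extract over 9 ml of equal 33%, 40%, 60% and 70% (w/v) glycerol steps containing detergent. After about 46 hours at 40,000 rpm and 8 °C in an SW40 Ti rotor, she collects 0.5 ml fractions and runs those richest in glucanase. Clear alignment would support modelling one unit, whereas a smear supports neither model.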